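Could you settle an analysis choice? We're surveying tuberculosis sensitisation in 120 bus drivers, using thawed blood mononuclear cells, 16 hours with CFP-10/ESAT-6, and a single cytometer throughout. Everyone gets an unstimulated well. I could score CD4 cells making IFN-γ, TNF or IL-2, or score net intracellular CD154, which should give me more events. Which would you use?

More events help only if they belong to the thing you're measuring. Where a signal is plentiful without the trigger, its fluctuations can rival a true response, and the trigger may raise it for unrelated reasons as well. Deducting a baseline cures neither problem. CD154 can have just such a background, so drivers with no sensitisation could land above zero and make the job look riskier than it is.

I'd use the cytokines. In overnight cultures, net CD154 alone can greatly exaggerate the number sensitised. It can be present before an interferon-gamma release assay (IGRA) turns positive and change little afterwards, whereas the cytokines start very low and climb. That pattern is unexplained, rests on limited evidence, and isn't seen by every group. Check it by running IGRA-positive and IGRA-negative drivers identically, and looking at each marker's raw background.

For the survey, feed each driver's cytokine-positive and total CD4 counts from both wells into MIMOSA, a Bayesian mixture model. A responder needs a false discovery rate of 0.01 or below and at least a tripling over background. Thus 0.01% rising to 0.11% meets the fold rule, while 0.30% rising to 0.40% fails.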